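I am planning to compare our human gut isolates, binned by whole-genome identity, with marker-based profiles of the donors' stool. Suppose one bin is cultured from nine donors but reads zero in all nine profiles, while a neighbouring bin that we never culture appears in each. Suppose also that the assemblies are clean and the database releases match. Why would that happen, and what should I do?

A marker-based profiler can consistently report one bin's genomes under another's name, even with matching releases. That may be your case. The evidence is thin and the reason unsettled: markers and whole genomes may favour different neighbours, or the marker database may merge or omit bins.

Simulate reads from several random genomes in every bin, and profile each exactly as you do the stool. If this bin's genomes all return the neighbour's name, relabelling is workable, though it proves neither species membership nor better downstream results. In that case, disregard the zeros and join on the returned name.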